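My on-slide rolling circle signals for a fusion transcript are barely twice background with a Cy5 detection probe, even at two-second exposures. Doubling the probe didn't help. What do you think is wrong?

My best bet is a poor Cy5 imaging setup, since rolling circle products are normally well above background at that exposure and probe evidently isn't limiting. Image far-red beads or a known good Cy5 slide with the same settings. If that is dim too, start with the microscope.

1. The light source or filters may be unsuitable. Mercury lamps and some white LEDs are weak near 640 nm, and colour cameras often block far-red emission. Use a red LED or laser, a Cy5 filter set and a monochrome camera.
2. The dye may be fading. If the first frame is clearly best, use fresh probe and a Cy5-compatible antifade mountant, and focus in another channel.
3. Background may be hiding good spots. If a sample without detection probe is much darker, drop to 10 to 50 nM probe in 2x SSC with 20% formamide and wash longer. If it is equally bright, suspect autofluorescence or stray light.
4. The products may be small. If a housekeeping control such as ACTB is also dim despite good optics, amplify overnight at 30 °C with fresh phi29 and dNTPs. If you capture on streptavidin-coated glass, include 15% PEG 4000 during amplification to stop products spreading into faint, irregular shapes. This is unlikely to help in cells or tissue.

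A rare transcript or poor ligation would give fewer spots rather than dimmer ones, so leave the padlock design alone for now. If far-red remains weak, order the same detection oligo with Cy3 or ATTO 550.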